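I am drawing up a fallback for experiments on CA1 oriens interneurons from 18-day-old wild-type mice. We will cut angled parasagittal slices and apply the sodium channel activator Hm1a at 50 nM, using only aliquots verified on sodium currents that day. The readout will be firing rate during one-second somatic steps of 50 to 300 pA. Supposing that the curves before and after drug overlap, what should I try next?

Inactive peptide would be the obvious suspect, but your daily verification answers that. Notice instead that all your stimuli are sustained and enter at the same place, past the cell's receiving apparatus. Varying the size of a test signal does little to reveal a change in a stage that it hardly engages.

Here that stage is probably dendritic amplification of synaptic input. Overlapping curves are quite compatible with a substantial Hm1a response, so you could end up abandoning a concentration that works.

Stay at 50 nM and switch to synaptic drive at about 50% spike probability, where a few millivolts decide the outcome. Record near −60 mV with no more than 50 pA of holding current and no blockers. Stimulate the Schaffer collaterals, which reach oriens interneurons through pyramidal cells; your slicing angle helps preserve those connections. Once ten shocks at 1 Hz give four to six spikes, lock the intensity and apply the drug. Run vehicle controls, and follow the fiber volley and field EPSP slope for changes in input. Expect interneuron spike probability to climb by around 0.3, and expect an increase in pyramidal cells too, despite intact inhibition.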